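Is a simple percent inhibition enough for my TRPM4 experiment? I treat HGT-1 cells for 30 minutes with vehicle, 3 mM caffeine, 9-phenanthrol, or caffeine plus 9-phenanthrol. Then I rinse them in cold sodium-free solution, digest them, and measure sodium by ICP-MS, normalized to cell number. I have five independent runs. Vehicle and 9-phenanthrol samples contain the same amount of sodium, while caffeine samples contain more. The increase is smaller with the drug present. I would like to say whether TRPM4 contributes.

Most people would first compare the caffeine-induced increase with and without the blocker, and for your experiment that is the right analysis.

There is a reason for caution when these cells are assayed with the fluorescent dye SBFI. Because 9-phenanthrol overlaps the dye's spectrum and resists washout, it contaminates the reading. The TRPM5 blockers bring a different difficulty: 500 μM TPPO raises the resting signal, while nicotine lowers it. Under those conditions, knockdown has to carry the conclusion.

You detect sodium by mass, so the drug's optical properties cannot enter your measurement. Your drug-only samples also show that resting sodium stays put. You can go ahead with the data you have.

1. Subtract the digestion blank, normalize to cell number, and average any technical replicates within each run.
2. Find the control increase by subtracting vehicle sodium from caffeine sodium. Call it C.
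3. Find the increase under blockade by subtracting drug-only sodium from combination sodium. Call it D.
4. Calculate percent inhibition for each run as 100 × (1 − D/C).
5. Report the mean with a confidence interval, and compare C with D in an analysis paired by run. Your sample size is five, however many times the instrument read each digest.
6. Show all four treatments in the figure, and state the drug concentration and exposure time.

If the reduction holds across runs, you can say that caffeine-evoked sodium accumulation is sensitive to 9-phenanthrol, consistent with a contribution from TRPM4. As with any inhibitor, the percentage describes what that dose removes, and it need not equal the exact share of sodium passing through the channel.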